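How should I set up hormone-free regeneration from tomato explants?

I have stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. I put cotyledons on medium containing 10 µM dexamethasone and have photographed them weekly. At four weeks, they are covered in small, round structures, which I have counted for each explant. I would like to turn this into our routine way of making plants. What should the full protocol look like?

Counts like yours arise when inducer in the medium switches on PLT1 and WOX5 across the explant. Embryo-like structures form in masses, but in tomato they arrest at the globular stage. For plants, induce a small patch with an alginate bead. You will get fewer embryos, but they can mature.

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. Equilibrate the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. Equilibrate them again in that medium plus 10 µM dexamethasone.
4. Lay fresh young cotyledons or first true leaves on medium with no hormones and no dexamethasone, and set a bead on the upper surface.
5. Look for embryos at around four weeks. Pick them off once they are cotyledonary and grow them without inducer. Allow roughly eleven weeks from induction to shoots.

Loading time, bead number and exposure are not established. Reasonable first guesses are two hours in excess solution and one bead per explant, left until embryos appear. Try fresh beads if nothing happens. If globular structures crowd together and stall, try removing the bead sooner or lowering the concentration.

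Include solvent-only beads and a few explants on your present medium, and score cotyledonary embryos and rooted plants per explant. Counting round structures would steer you toward the treatment that fails.

The support for beads is qualitative, so measure your own conversion rate. The arrest might reflect competition between embryos or excessive transgene expression, but neither is proven. Beads also lower the total dose, which could be why they help, and brief or weaker induction through the medium remains untested in these lines.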